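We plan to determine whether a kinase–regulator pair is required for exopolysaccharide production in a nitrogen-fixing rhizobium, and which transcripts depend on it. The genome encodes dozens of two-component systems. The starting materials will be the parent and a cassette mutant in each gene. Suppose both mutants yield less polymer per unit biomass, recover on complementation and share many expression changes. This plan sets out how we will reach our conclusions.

A quick report would call the system required and list the shared transcripts as its regulon, and both claims could be wrong. Each mutant may retain an unpartnered protein, and complementation reverses that together with the lost function. For one Burkholderia pair, single cassette disruptions impair swarming and alter many transcripts, while the double is nearly normal. Cross-talk and construct effects are both possible causes. We do not know whether our pair behaves this way, so the primary comparison will be between a double mutant and the parent.

1. We will construct two independent double isolates and assay them alongside both singles and the parent, sampling before the measurement saturates.
2. We will define a meaningful defect in advance, here a 20% loss of yield. The double will count as normal only if the confidence interval for its yield divided by the parent's lies wholly above 0.80.
3. Intermediate results or disagreement between isolates will prompt more replicates and a search for secondary mutations. If we suspect cassette effects, we will first try unmarked in-frame deletions.
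4. Defective strains will be complemented under continuous selection, with empty-vector controls.
5. If only the singles are defective, we will return each gene alone to the double before blaming the leftover protein, using single-copy or inducible constructs if needed. If the defect returns, phosphorylation-site variants will be our first probe of mechanism.
6. Candidate targets will come from comparing the double's transcripts with the parent's. Changes confined to singles will be treated as possible side effects. This list will not establish direct regulation, and will miss targets if the system is inactive in our medium.

If the double cannot be built, we will report only each disruption's effect. Otherwise, we will declare the system required if the double is defective and rescued by both genes, and dispensable under these conditions if it matches the parent.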